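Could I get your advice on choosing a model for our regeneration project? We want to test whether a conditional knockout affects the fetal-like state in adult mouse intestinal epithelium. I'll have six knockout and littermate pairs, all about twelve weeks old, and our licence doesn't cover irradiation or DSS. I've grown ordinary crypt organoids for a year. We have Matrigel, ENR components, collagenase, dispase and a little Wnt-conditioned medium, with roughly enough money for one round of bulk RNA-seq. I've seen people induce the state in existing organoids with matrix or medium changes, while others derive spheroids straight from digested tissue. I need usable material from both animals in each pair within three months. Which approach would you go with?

I'd derive ordinary crypt organoids from all twelve mice and induce the state in culture. You already know the method, and each animal supplies its own untreated control. Direct digests select for cells able to grow, possibly from a separate lineage, so they test your gene's role in entering the state less directly.

1. In weeks 1 to 4, establish ENR cultures from the same jejunal segment, processing littermates together. Freeze early vials and confirm deletion. If your Cre is inducible, deleting in culture with 4-hydroxytamoxifen protects against losing lines, provided controls get it too.
2. Meanwhile, pilot induction on an existing wild-type line. I'd buy a little PGE2 and try 1 µM in ENR for 24 to 72 hours, which spares your Wnt medium. Compare a 24-hour pulse of TGF-β1 at around 1 to 2 ng/mL. Look for Ly6a, Clu, Anxa1 and Tacstd2 rising and Lgr5 and Olfm4 falling by qPCR. Don't rely on shape, because PGE2 also causes swelling through fluid secretion.
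3. In weeks 5 to 7, run vehicle and induced wells at matched passage and density, keeping each pair in one batch. Recheck deletion, since unrecombined cells can take over, and bank spare RNA.
4. Submit by week 8, once qPCR confirms induction in controls. Sequence 24 libraries at about 20 to 30 million reads each, and test the genotype by treatment interaction, accounting for mouse and litter. If money is short, four complete pairs with both conditions beat six with only one.

If neither inducer works, use collagen I with Wnt medium. It is well established and the better choice if your gene acts in matrix sensing, but needs more Wnt than you may have.

Direct digestion is preferable if your question is which resident cells produce fetal-like spheroids, and you could try it on the wall left after EDTA crypt release. Mixing that collagenase/dispase digest straight into Matrigel often fails and would cost you pairs, so let the cells attach first. Seed them in liquid ENR on set gel for an hour at 37°C, remove the liquid and cover with more gel. Feed ENR with 10 µM Y-27632 for 48 hours, then basal medium. Most or all mice should yield spheroids this way, but it is not widely tested, so pilot it on spare wild-type tissue. Either way, your conclusions will concern epithelial capacity to enter the state, rather than regeneration in vivo.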